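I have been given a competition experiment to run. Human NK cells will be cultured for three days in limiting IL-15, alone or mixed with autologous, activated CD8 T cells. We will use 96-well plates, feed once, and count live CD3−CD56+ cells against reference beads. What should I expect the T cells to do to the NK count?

Competition could lower it. But I would be assigning identity by a molecule that has had days to change hands, and mobile labels make their source appear wherever they land. Radiometal shed by dying injected cells collects in bone, for instance, where a PET scan reads it as living arrivals.

If CD3 lands on my NK cells, they will be scored as T cells. That would lower the count only in mixed wells, exactly mimicking competition.

With activated CD4 partners, NK cells do acquire CD3 and stain dimly for CD4, so strict gates undercount them. For CD8 partners I have only a suspicion, and no size to predict.

I will dye the NK cells with CFSE before plating every condition. Among live, dye-positive singlets with NK markers, I will count once with strict CD3 exclusion and once retaining dim cells. The fraction lost is 1 − (strict/inclusive), calculated per donor. Only a fall in the inclusive count will support competition.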